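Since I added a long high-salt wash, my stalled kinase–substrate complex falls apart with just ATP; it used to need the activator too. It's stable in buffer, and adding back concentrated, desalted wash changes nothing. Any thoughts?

My bet is that the wash stripped bound ADP from the kinase. If the activator works by promoting ADP release, an empty site would let ATP bind and dissociate the complex unaided. Desalting would have removed that ADP from your add-back.

Try incubating the washed complex with 10 µM clean ADP and 10 mM MgCl2 for 10 to 15 minutes. Leave the ADP in so the site stays filled, then follow release at about 16°C with 100 µM ATP, with and without activator. If a fast initial drop persists, load with 50 to 100 µM ADP for 20 to 30 minutes and rinse briefly. Restored dependence, compared with a mock-treated sample, would support ADP loss. If it works, reload routinely or include MgADP in the wash.

Otherwise, the salt may have altered the complex or removed an inhibitory protein that didn't survive concentration. Compare fractions from shorter, milder washes, and use the most stringent one that preserves activator dependence.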